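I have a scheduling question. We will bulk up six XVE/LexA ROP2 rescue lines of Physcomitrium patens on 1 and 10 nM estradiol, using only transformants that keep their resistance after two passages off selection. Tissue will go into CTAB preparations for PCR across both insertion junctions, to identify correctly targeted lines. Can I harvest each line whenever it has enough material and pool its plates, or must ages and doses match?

Lingering unintegrated plasmid is the usual fear with moss transformants, but your passages off selection already address it. What catches my eye is the pooling of samples across coarse levels of an inducing signal. Where a response is steep or its range unknown, nominal levels say little about the biological states being mixed.

XVE rescue can pass through several developmental states below 1 nM, while some lines need 1 µM for full induction. To compare rescue, you would need closely spaced subnanomolar doses and that high plate. Your six lines may indeed grow quite differently.

But you are reading the position of a DNA insert, and that is the same however strongly it is transcribed. Uneven induction can change your tissue yield, but cannot move a junction. Harvest when convenient, pool within each line, and run both PCRs with your normal controls.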